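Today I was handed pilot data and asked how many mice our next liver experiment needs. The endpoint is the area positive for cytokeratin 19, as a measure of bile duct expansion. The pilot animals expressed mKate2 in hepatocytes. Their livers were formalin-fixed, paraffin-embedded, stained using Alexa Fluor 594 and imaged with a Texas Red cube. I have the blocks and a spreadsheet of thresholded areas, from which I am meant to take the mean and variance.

I cannot use those numbers yet. Paraffin processing can leave mKate2 fluorescent, and this cube collects it, so hepatocytes may account for most of the supposed duct area. That would distort both mean and variance.

Survival in liver is only plausible, so I will compare dewaxed, DAPI-only sections with injury-matched reporter-negative liver at equal settings. If the hepatocytes show extra signal, I will stain fresh sections with Alexa Fluor 647, confirm that reporter alone gives almost no area there, and calculate the sample size from the new measurements.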